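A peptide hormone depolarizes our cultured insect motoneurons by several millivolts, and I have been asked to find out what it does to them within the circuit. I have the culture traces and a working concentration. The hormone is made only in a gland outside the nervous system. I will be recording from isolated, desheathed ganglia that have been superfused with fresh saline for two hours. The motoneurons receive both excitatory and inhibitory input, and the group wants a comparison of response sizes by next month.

My first thought is whether the tissue could already be supplying a full dose. That can happen when nearby cells continuously release a modulator, as with nitric oxide in some ganglia. An added dose then does little, and one has to suppress production and try again. Here, though, the only source is a gland that stays behind at dissection, and fresh saline has been washing away hormone carried over from the animal. There is no local production to suppress, so the ordinary comparison is appropriate.

1. I will identify the same motoneuron type used in culture and wait for a stable recording. Saline and temperature should match between the preparations.

2. I will record a baseline, measuring the potential between spikes so that changes in firing do not distort it.

3. I will apply the working concentration and read the potential at 30 seconds and 3 minutes after it reaches the chamber. I will read the culture traces at those times too.

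4. I will run vehicle applications on the same schedule to reveal drift or artifacts from switching solutions.

5. I will wash out the peptide and watch for a return to baseline, using a fresh ganglion for each application to avoid desensitization.

6. I will calculate each response as the potential after application minus the potential before. Then I will compare culture and tissue directly, reporting the difference with a confidence interval and treating animals as the replicates.

If the responses agree, I can say that the effect carries over to the ganglion. If the tissue response is smaller, I will look at peptide penetration or breakdown, opposing synaptic input, and changes caused by culturing. I can book the rig and start as planned.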